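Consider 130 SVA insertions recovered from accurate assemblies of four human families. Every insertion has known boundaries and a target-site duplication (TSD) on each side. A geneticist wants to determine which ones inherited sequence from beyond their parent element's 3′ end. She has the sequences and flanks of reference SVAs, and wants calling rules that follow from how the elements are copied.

A parent locus reads SVA, tail, TSD, then flank. Copying slightly past the tail therefore captures the parent's TSD first, sometimes only 9 bp, which a 30 bp floor rejects. Nine bases recur thousands of times genome-wide, but at one position in N candidate parents, chance predicts only N/4^9 matches, or more if A-rich. Hence, compare short segments directly after candidate parents' tails.

Repeated copying also scatters longer segments, defeating unique mapping. Each copy gains a tail and shares a TSD pair with its SVA. Exclude hits bearing either mark to find the origin.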